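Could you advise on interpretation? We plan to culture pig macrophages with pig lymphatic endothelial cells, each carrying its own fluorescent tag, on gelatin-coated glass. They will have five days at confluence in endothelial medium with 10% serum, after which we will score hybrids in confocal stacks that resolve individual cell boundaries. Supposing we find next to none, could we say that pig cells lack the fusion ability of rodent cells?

Most reviewers would first ask whether large hybrids were lost during harvesting, but you are imaging the cells where they grow.

My concern is that you would be declaring an ability absent after looking only in benign surroundings. Traits that need provocation disappear there. Behavioural researchers meet this with mutant zebrafish that cling to the tank floor in an open room but can pass for normal once enclosed, possibly because they no longer feel exposed.

Your medium may be just such an enclosure, in which case you would report a species difference that really reflects feeding. Even rodent co-cultures give very few hybrids in 10% serum. Their fusion becomes plain when serum is withdrawn, perhaps because this resembles stressed tissue. I cannot promise that pig cells behave alike, so you need a direct comparison.

Allow one night in serum for attachment, then rinse three times with calcium- and magnesium-free DPBS. Move half the cultures into low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA, omitting serum and endothelial supplements, and follow both sets for five days. Check that starved monocultures survive, and count only cells with both labels throughout and multiple intact nuclei. If viable serum-free cultures are also negative, report that you detected no fusion under either condition.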